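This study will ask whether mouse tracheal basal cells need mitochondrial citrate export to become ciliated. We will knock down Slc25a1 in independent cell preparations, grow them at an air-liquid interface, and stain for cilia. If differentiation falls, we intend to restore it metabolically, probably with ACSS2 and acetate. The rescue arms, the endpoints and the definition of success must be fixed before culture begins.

**Rationale.** In primary human airway basal cells lacking adequate SLC25A1, ACSS2 plus acetate deepens the ciliation defect, although ACSS2 increases total acetyl-CoA. Expressing the plasma membrane transporter SLC13A5 and supplying citrate partly repairs it. Whether mouse cells respond alike is unsettled, so we will start with citrate and verify its uptake.

**Arms.** Each preparation will supply scramble, knockdown, knockdown with SLC13A5, and knockdown with SLC13A5 plus citrate. Empty vector will equalize viral load.

**Endpoints.** We will confirm that intracellular citrate rises in the last arm, then measure ciliated area and Foxj1 mRNA at about three weeks. Comparisons will be paired within preparations. The main contrast is transporter plus citrate against transporter alone, and we anticipate incomplete recovery.

**Optional acetate arm.** Any bypass test will place ACSS2 or empty vector in both scramble and knockdown cells, with virus and acetate matched. Harm to scramble cells will prompt a lower ACSS2 dose.

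**Decision rule.** Acetyl-CoA abundance will play no part in defining success. We will declare rescue when both differentiation endpoints improve.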